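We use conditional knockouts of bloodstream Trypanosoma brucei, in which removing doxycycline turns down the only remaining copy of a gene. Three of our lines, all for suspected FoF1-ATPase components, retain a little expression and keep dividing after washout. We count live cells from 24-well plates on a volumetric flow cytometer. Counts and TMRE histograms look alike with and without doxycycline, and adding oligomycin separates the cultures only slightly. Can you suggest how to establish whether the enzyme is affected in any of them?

Data like these arise when residual expression leaves enough ATPase to keep mitochondria polarized, which takes only a small fraction of the usual amount. Oligomycin exposes such losses poorly, typically moving the EC50 around twofold, however precisely you count.

Challenge the cells with carboxyatractyloside instead. Blocking the ADP/ATP carrier that delivers the enzyme's substrate can produce a shift of tenfold or greater. Support comes from a small amount of RNAi work, so test both inhibitors on a viable known-subunit depletion and the parent, and keep whichever best exceeds your counting scatter. Allow for millimolar carboxyatractyloside when checking solubility and cost.

Time the washout by immunoblot, starting near four days. Expose repressed and expressing cultures side by side to ten threefold-spaced concentrations, normalizing each to its own drug-free count. Calculate EC50(expressing)/EC50(repressed), or a lower bound if expressing cells resist half inhibition. Parental log ratios, with and without doxycycline, define your threshold.

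Verify positives by blue native immunoblotting and ATP-driven safranin O polarization after permeabilization, and check carrier abundance as an alternative explanation.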